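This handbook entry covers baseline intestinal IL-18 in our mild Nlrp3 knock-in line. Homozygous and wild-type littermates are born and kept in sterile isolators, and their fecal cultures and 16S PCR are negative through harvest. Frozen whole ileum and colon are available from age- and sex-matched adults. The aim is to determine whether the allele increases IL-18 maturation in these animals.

1. File the sterility records with the samples. In colonized mice, commensals induce IL-18 that can conceal a mild mutation, which is the reason for adding germ-free groups. These animals already lack commensals, so the ordinary littermate comparison is appropriate.
2. Homogenize each segment cold with protease inhibitors, because cleavage after harvest would distort the amount of mature cytokine.
3. Run both genotypes in the same immunoassay and divide by total protein. This prevents plate effects and sample size from posing as genotype effects. Expect low wild-type values, and flag any below the quantification limit.
4. Blot one animal per lane to separate the 24 kDa precursor from the 18 kDa product, since the immunoassay may detect both.
5. Report the mutant-minus-wild-type difference and its confidence interval for each segment. Claim increased maturation only if the cleaved band is stronger. If the genotypes agree, report no detectable increase under these conditions, because there is no commensal background that could have hidden one.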